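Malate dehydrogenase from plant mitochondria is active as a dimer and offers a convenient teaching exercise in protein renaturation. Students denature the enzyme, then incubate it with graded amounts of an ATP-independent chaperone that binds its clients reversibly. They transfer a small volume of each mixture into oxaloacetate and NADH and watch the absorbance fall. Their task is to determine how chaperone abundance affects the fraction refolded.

A hurried measurement could wrongly suggest that abundant chaperone prevents folding. Bound monomers may already be close to native, with rebinding merely delaying dimer formation, and this delay grows with chaperone concentration. Follow the reaction well past the slow opening phase, which may exceed ten minutes, and fit the steepest straight descent. Express its slope as a percentage of the steepest slope for equal native enzyme, subtracting the blank from both. This behavior is known from GAPDH with trigger factor, so test here whether bound monomers resist protease as folded protein should.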